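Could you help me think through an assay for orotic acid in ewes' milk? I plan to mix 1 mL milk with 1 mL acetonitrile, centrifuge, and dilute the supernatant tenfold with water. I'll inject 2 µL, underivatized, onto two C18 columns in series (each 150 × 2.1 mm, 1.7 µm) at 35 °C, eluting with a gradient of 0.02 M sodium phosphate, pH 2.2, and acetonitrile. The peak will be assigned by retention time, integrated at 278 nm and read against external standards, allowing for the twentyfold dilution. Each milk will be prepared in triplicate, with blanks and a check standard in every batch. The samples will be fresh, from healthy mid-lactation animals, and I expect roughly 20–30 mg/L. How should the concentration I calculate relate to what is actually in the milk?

Let's follow the orotic acid from the tube to the detector. In milk it is a small, soluble anion in the whey. Acetonitrile precipitates protein, and we might worry that it takes orotate down too, but at only 10–15 mg/L in a half-aqueous mixture, precipitation or strong binding is unlikely. Acetonitrile can also form a separate layer with sugar, salt and cold, but milk's lactose and salts should be too dilute for that at room temperature. Ordinary tubes and vials have little affinity for so polar a molecule.

Centrifuging also removes volume. Ewes' milk is rich, and its fat and protein occupy roughly 0.1 mL of our nominal 2 mL, while the solvents contract slightly on mixing. That could raise our result by roughly 5–8%, or 1–2 mg/L. Diluting with water then brings acetonitrile to about 5%, so 2 µL should barely disturb an early peak. Neither pH 2.2 phosphate nor 35 °C threatens the ring, although we should keep the gradient's organic content low enough to avoid precipitating buffer.

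Could something hide under that early peak? Lactic, acetic and citric acids elute nearby, and citrate is far more abundant than orotate. However, their carboxyl groups absorb mainly around 210 nm and negligibly at 278 nm, where orotate's conjugated ring absorbs strongly. Even co-elution would add almost nothing. Uric acid does absorb there, but it would need to overlap closely, and 300 mm of efficient column should separate it. One urate injection would confirm that.

So we should expect the calculated concentration to be a good estimate of what is in the milk, perhaps several percent high from the volume effect. Milk containing 20–30 mg/L will give about 1.0–1.5 mg/L in the vial, and we can bracket that with external standards and multiply by twenty as planned.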